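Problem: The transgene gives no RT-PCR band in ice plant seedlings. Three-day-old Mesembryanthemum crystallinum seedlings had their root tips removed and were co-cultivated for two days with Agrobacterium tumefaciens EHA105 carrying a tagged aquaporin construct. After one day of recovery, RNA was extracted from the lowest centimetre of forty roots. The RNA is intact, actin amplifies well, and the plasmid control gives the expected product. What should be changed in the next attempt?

Extract RNA from the cotyledons, leaving out roots and hypocotyls. In young ice plant seedlings, EHA105 gives transient expression mainly in cotyledons, with none detectable in roots by GUS staining. Keep removing the root tip, because this raises the share of seedlings transformed, but do not take the wound as a guide to where expression occurs. A working construct can give a blank root sample, and whole seedlings probably dilute the signal. Evidence for this pattern is limited, so confirm it by staining a parallel batch given an intron-containing GUS reporter.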